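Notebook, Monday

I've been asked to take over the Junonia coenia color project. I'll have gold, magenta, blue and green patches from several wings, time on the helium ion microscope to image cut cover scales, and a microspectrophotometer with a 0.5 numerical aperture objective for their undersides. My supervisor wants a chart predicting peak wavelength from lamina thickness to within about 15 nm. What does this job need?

I could simply feed thicknesses into the ideal film equation, but in these scales real peaks and troughs can sit about 60 nm redder than it predicts. That would swamp my tolerance. Equivalently, spectra can imply laminae about 20 nm thicker than sections show. Labs get different results here, so the main job is finding out what our setup does.

First I'll measure a known reference film on both instruments and sort out any error.

Next I'll collect underside spectra and sections from evenly colored patches of every hue. At each measurement site, I'll tilt the stage until the lamina's visible face switches from upper to lower. I want at least twelve measurements across at least three scales per patch.

Then I'll model a film in air with index 1.56, averaging over my thickness distribution and 0–30° illumination. These measuring and modeling choices are workable, though not demonstrably the best.

For each patch, I'll subtract the predicted mean peak and trough positions from the observed ones. Small differences on both sides of zero mean I leave the model alone. If they keep the same sign, even with overlapping error bands, I'll take their mean as my wavelength offset and add it to the predictions. That number must come from my own data, with some patches kept out of the fit for testing.

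Is this sure to work? No. An offset is the first thing to try, and its accuracy hasn't been established. Even success wouldn't tell me the cause. Sublayers or curvature might matter, or the sections might read thin, perhaps with the assumed index too low as well. I'll list both thickness estimates if they conflict.

The chart gets a correction only if it improves predictions for the reserved patches, and I'll quote the remaining error beside it.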